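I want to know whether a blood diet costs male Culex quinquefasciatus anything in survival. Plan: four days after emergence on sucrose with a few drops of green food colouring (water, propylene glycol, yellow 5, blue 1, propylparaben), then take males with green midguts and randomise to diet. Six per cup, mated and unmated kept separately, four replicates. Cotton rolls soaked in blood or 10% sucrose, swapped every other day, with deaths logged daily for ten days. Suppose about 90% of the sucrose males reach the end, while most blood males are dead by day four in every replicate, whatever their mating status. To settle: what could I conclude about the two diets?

Let's start with what both groups share, the dye. A few drops in, say, 10 to 50 ml of sucrose is roughly 1% colouring or less, and only part of that is propylene glycol or paraben. Every male gets it before randomisation, and 90% of the sucrose males then last ten days. To explain our gap, it would have to be nearly harmless with sugar yet rapidly lethal with blood, after exposure had ended. We can set that aside.

Now let's put the fuels side by side. Our sucrose supplies 100 mg of sugar per ml, while blood has roughly 1 mg of glucose per ml. A male drinking around a microlitre gets 100 µg from one and 1 µg from the other, against a daily need of very roughly tens of micrograms. Blood is rich in protein, but males are poorly equipped to use it, and over 48 hours the cotton may dry or spoil, cutting intake further. Stored reserves should last only a few days, which is just when our males die. So starvation is large enough to explain the whole effect, although direct harm from blood could give the same timing. That leaves the mechanism open, but failing to sustain a male is still a survival cost of the diet.

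We could therefore conclude that blood, offered this way as the sole diet, sharply shortens male survival compared with 10% sucrose, in both mated and unmated males. Median survival is four days or less against more than ten. We couldn't go on to call blood toxic, or say that it harms males that also have sugar. If we wanted that further answer, we would check for blood in the gut and add water-only and blood-plus-sucrose groups. Dying sooner than on water, or dying early despite adequate sugar intake, would point to harm beyond starvation.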